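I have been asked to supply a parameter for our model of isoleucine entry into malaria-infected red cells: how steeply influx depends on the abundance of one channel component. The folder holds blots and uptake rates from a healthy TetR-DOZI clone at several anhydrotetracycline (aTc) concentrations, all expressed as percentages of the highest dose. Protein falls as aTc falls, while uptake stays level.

I could enter a slope of zero, but this curve may never reach normal function. Even on full aTc, a thriving clone can transport poorly, and these percentages would divide that defect away.

I need initial uptake per cell for the clone and its unmodified parent, stage-matched, with and without aTc. Then I will divide each clone rate by the corresponding parental rate. If the +aTc value is near one, my reference holds. If it is low, the plateau describes an already impaired line, and I cannot model normal protein levels as surplus.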